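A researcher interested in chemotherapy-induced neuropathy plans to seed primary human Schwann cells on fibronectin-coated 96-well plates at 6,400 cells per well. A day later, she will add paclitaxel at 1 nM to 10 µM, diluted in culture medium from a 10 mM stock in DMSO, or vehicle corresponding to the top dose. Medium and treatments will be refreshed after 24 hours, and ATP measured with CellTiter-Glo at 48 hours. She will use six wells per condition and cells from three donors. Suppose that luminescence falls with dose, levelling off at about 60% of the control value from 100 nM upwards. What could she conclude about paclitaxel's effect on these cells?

The solvent could itself harm primary cells, but the top dose contains only 0.1% DMSO, which is generally tolerated and is matched by the control. At 100 nM there is just 0.001%, yet the effect is already complete. A further hundredfold rise in DMSO changes nothing, so it cannot plausibly explain the decline.

Refreshing the medium also removes loosely attached cells, and paclitaxel causes dividing cells to round up in mitosis. This could deepen the fall somewhat, although fibronectin aids attachment, controls are handled identically, and any such loss would still originate in drug action.

The ATP reagent reports the total viable material in a well, which reflects division as well as survival. If controls double in roughly two to three days, arrest alone would leave about 50 to 63% of their cell number after 48 hours.

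She can conclude that paclitaxel lowers the viable-cell signal dose-dependently, with a maximal reduction of about 40% reached by 100 nM, consistent with saturation of its action on microtubules. This probably reflects largely inhibited proliferation. Claiming that 40% of the cells died would require a reading at the time of dosing and a direct measure of death.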